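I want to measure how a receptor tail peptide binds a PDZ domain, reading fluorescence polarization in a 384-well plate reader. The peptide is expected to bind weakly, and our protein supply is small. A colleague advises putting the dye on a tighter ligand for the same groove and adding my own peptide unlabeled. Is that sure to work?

Yes, an unlabeled peptide displaces a labeled one from a shared site, and polarization falls, whichever instrument reads it. Labeling your weak peptide would leave most of the tracer free at the protein concentrations you can afford, giving little signal. In practice, a dye can also make a soluble peptide insoluble.

Your particular pair still has to pass a test. The substitution is established in a spectrometer, for the yeast peptides Mif2 and Ame1 binding Mtw1-Nnf1, so validate the PDZ pair in your own plates.

Confirm that the tighter ligand stays dissolved once labeled. Titrate the domain into it to obtain its dissociation constant. Then fix the domain at half-maximal binding and add a dilution series of your unlabeled tail peptide, with tracer-only wells and a nonbinding peptide series alongside.

If the tail peptide gives a sigmoidal fall and the nonbinder does not, adopt the tracer. Fit a competition model for an approximate affinity, and put the tail peptide on every plate as the positive control.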